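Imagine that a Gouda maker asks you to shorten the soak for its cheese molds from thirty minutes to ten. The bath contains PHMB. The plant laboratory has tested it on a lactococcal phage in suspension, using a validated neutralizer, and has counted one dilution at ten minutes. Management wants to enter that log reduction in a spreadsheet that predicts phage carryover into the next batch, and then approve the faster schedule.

Everything that spreadsheet predicts depends on missing plaques being dead phages. But PHMB can pull intact phages into clumps, and a clump makes just one plaque. If clumps held a hundred each, you would underestimate survivors a hundredfold. And the validated neutralizer? That control never lets phage meet active PHMB, so it cannot warn you.

So before touching the schedule, find out whether the titers agree with one another. Take at least 10⁷ plaque-forming units per mL, with 1% whey. Test several strengths, including the label dose, alongside water, on three independent occasions. Sample before addition and at 2, 10, 20 and 30 minutes, diluting fiftyfold into neutralizer at once and mixing and holding every tube the same way. Plate successive tenfold dilutions, going past the first you expect to be empty. For each one, multiply plaques by fifty and divide by the product of mL plated and dilution.

Now comes the part to remember. Read across the dilutions. When two equally plated neighbors total N plaques, the weaker should have about N/11, with a standard deviation of 0.29√N. Then read along the times. Nothing should climb by more than the water control wanders, because destroyed phages do not come back.

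If either test keeps failing, the spreadsheet gets no kill figure, and certainly no average. Tell management that aggregation is suspected and inactivation cannot be quantified. Your highest well-supported titer from ten minutes on is the least that survived. That can rule the short soak out, but it can never rule it in.

If both tests pass, calculate log₁₀(control ÷ treated), and call it a reduction in plaque-forming units, since stable clumps remain possible. The evidence here is slim and the bias unmeasured, so get electron micrographs of treated and untreated phage, looking for empty heads and broken tails rather than intact clusters. Finally, repeat with several plant isolates, because your schedule has to handle the most tolerant one.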